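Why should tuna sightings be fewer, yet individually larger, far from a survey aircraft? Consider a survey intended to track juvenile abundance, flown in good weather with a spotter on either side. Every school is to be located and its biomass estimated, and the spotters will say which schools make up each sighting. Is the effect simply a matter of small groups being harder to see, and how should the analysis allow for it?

Let each equal-width band contain S schools on average. If a fraction p is recorded, with k schools per sighting, the expected number of sightings is about n = Sp/k. Thus n falls when either p falls or k rises. The school total, nk = Sp, removes k from the problem.

For juvenile southern bluefin, that total and total biomass are approximately constant to 6 nautical miles. The favoured interpretation is that spotters break up clusters straddling the track and unite distant ones. Yet the algebra would look the same if far schools were missed and others, picked up while flying out to sightings, replaced them. In either case, the slope of n overstates any loss in recorded fish.

Accordingly, plot both totals by school distance, with transect bootstrap intervals, before fitting anything. Constant Sp justifies equal weighting but leaves p itself undetermined, so biomass divided by strip area is a relative index.

Where totals decline, shorten the range or model detection. Where an appreciable decline is excluded, start with a strip of that width, keep one boundary rule, and verify the trend at half the width.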